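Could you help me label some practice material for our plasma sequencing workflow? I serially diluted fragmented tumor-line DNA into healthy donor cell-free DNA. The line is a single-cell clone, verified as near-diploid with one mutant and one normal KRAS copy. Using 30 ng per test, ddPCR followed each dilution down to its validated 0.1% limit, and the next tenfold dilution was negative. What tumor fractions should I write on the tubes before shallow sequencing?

Double each measured allele fraction, and label the last tube "below 0.2%."

That ceiling would be unsafe for patient plasma, where a mutation found in tissue can go undetected despite substantial genome-wide tumor signal. The DNA being shed might differ from the biopsy, or the assay might fail. Your tumor DNA, however, all comes from one verified heterozygous clone, and the stronger dilutions show that the assay detects it. Here the one locus does represent the whole tumor contribution.

Start by converting the positive results, so that 1% mutant becomes 2% tumor, and compare them with your pipetting records. For the final tube, record the nominal value of about 0.02% beside the measured bound. Your input supports that bound: 30 ng supplies roughly 9,000 copies of the locus, or about nine mutant copies at the detection limit.

Then sequence as planned, including the unspiked donor DNA. Should the software assign a few percent to your weakest mixture, that reflects the sequencing workflow's background, and the label stands.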